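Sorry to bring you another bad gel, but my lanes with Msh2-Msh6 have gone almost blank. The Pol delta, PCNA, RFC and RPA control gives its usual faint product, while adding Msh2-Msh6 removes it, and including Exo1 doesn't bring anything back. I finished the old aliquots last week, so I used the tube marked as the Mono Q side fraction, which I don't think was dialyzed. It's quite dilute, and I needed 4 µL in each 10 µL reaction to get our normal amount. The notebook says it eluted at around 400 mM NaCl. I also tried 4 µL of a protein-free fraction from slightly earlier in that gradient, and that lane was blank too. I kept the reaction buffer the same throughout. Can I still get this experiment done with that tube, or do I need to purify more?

You can probably still use that tube, because the likely culprit is salt. Adding 4 µL at 400 mM puts an extra 160 mM NaCl into each reaction, enough to strongly inhibit PCNA loading and Pol delta synthesis. Your blank lane with the protein-free fraction points the same way.

The quickest fix is a small spin desalting column equilibrated in your usual storage buffer at about 100 mM NaCl, which takes minutes and barely dilutes the sample. Your 4 µL would then contribute 40 mM, so reduce the salt in the reaction buffer to reach your normal total. Microdialysis for an hour or two at 4 °C also works. Dilute protein sticks to surfaces, so use low-binding tubes and recheck the concentration on a gel, then add about 0.1 mg/mL BSA.

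If your reaction buffer already supplies 100 mM salt or more, simply leaving that out may be enough. Alternatively, concentrate the fraction about fourfold and add 1 µL.

On the next gel, run the polymerase control alone, with 160 mM extra NaCl, and with the exchange buffer, then the desalted protein with and without Exo1. The lane without Exo1 may stay nearly blank even at normal salt, because yeast Msh2-Msh6 in slight excess over PCNA suppresses the strand displacement that gives your faint control product. If the complete reaction returns to normal, carry on, though I would confirm key results with a main-peak prep because side fractions can carry nucleases. You only need to purify now if recovery is poor or repair with Exo1 stays low at normal salt.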